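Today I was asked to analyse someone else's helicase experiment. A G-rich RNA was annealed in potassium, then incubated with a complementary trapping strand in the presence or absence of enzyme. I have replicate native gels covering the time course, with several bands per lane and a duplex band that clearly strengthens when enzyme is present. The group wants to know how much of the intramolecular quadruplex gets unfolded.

I can't answer from the duplex, because a coexisting intermolecular quadruplex could supply all of it while the intramolecular form stays folded. Subtracting the control wouldn't separate those sources. I'll identify the bands and track each as a fraction of its entire lane, slow species included. Calling the intramolecular fraction m, I want 1 − m(t)/m(0), and I need a reproducible loss exceeding that with trap alone. If m doesn't move, I'll write "no detectable intramolecular unfolding", however dark the duplex becomes.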